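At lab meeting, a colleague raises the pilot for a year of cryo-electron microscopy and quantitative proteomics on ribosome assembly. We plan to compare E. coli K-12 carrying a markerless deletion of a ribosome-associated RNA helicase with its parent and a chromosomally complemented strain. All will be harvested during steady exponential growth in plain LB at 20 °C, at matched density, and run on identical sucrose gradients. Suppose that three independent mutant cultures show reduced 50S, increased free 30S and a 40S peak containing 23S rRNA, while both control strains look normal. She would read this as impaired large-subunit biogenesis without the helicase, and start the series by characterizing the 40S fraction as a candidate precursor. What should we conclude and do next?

I notice that her interpretation depends on the 40S particle arising while large subunits are being built. Could it come from finished ones instead? Without the helicase, mature 50S might be fragile and lose proteins or loosen during lysis, or be degraded in the cell. That would also give a slower particle containing 23S rRNA, less 50S and unpartnered 30S.

How well does that fit? Ribosome degradation is mainly associated with starvation and arrested growth, whereas these cultures are growing exponentially. General handling damage should affect the parent and complemented strain on identical gradients, and both look normal. Fragility confined to the mutant remains possible, but it would most naturally mean that the subunits were built incorrectly, which is still a biogenesis defect. I also know, as background on E. coli, that helicases assist large-subunit assembly and that cold makes RNA folding traps harder to escape. Defective assembly at 20 °C is clearly the stronger account.

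Could the deletion be the wrong culprit? It is markerless, and chromosomal complementation restores the profile, so polarity or a second mutation is unlikely. Three independent cultures argue against a stray preparation. Slower growth alone should lower ribosome production broadly, without selectively depleting 50S and creating a new peak. Nor does an altered small subunit readily explain a peak containing 23S rRNA.

What I cannot tell is whether the particle goes on to mature or is a dead end, or whether the helicase acts on it directly. But she claims neither. She calls it a candidate precursor, and its structure and protein composition would be informative in either case. Some overlap with neighbouring gradient peaks is expected, and sorting out that mixture is an ordinary part of the planned analysis.

I am confident enough to support her without adding another pilot. We should conclude that losing the helicase impairs large-subunit biogenesis under these growth conditions, and begin the microscopy and proteomics on the 40S fraction as she proposes.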